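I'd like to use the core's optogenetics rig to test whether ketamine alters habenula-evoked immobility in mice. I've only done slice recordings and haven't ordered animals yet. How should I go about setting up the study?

Start by talking to the core about surgery training and animal protocol coverage, since approval and ketamine access often take longest. Then pilot six to eight mice to establish evoked immobility before ordering the full cohort. Allow about four months after approval.

- Use C57BL/6J mice of both sexes, about eight weeks old. Plan ChR2 and fluorophore-only groups, each split between saline and ketamine. Budget 10 to 12 per group plus 25% for misses, and refine that from the pilot.
- Target the lateral habenula with 100 to 200 nl per side of AAV-hSyn-ChR2 or its control. Start around AP −1.6, ML ±0.45 and DV −2.7 mm from bregma, checking with dye first. Place 200 µm fibres about 0.3 mm above, angled or as a dual cannula, and wait three to four weeks.
- Pilot 473 nm light at 5 to 10 mW, with 5 ms pulses at 20 to 40 Hz. Choose a reliable but submaximal setting so a drug effect can show.
- Give 10 mg/kg ketamine intraperitoneally and test at one hour, once the acute motor effects have faded, or at 24 hours for sustained effects. Use separate groups, because ketamine carries over.
- Use tail suspension with counterbalanced light epochs, which is easy with a tether, and put a small tube over the tail to stop climbing. Forced swimming is better for comparison with much of the ketamine literature. Add an open field to detect general motor suppression.
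- Randomise treatment, score blind, shield the light and set histological exclusion rules beforehand.
- Calculate light-on minus light-off immobility for each mouse, then test whether ketamine changes the gap between ChR2 and control mice. Keep the ketamine controls even if light does nothing in the saline ones, since a drug may change the response to the light itself.

Read up on ketamine and habenular bursting before ordering virus. An inhibitory opsin, eNpHR3.0, can evoke rebound bursts and is the better choice if your hypothesis concerns NMDA-dependent bursting, since direct ChR2 drive may bypass what ketamine blocks. Your slice skills will help here, as you can check that your light pattern produces the firing you intend.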